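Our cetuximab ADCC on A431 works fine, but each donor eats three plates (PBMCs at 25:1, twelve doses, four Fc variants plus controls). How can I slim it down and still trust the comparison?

I'd go to eight doses in duplicate, which fits all four variants on one 96-well plate per donor. That takes 64 wells, leaving 16 for a wild-type cetuximab curve and 16 for controls.

- Try fourfold dilutions from 1 µg/ml down to about 0.06 ng/ml, shifting the range if needed to cover both plateaus for your strongest and weakest variants.
- Run four wells each of targets alone, maximum lysis, targets plus PBMCs without antibody, and top-dose isotype. If you read LDH, use triplicates and add PBMC-only wells.
- Keep the 25:1 ratio and incubation time, since they already work.
- Compare each variant's EC50 and maximum lysis with wild type on the same plate, then take the geometric mean of the EC50 ratios across donors.
- Keep your donor numbers, because donors usually vary much more than replicate wells.

Before switching, refit a few existing runs using only eight doses and two replicates. If the ranking holds and potency ratios stay within your usual scatter, go ahead. If close variants blur together, use two plates with triplicates and a reference curve on each.

A full plate puts the edge wells to work, so keep it well humidified and rotate variant positions between donors.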